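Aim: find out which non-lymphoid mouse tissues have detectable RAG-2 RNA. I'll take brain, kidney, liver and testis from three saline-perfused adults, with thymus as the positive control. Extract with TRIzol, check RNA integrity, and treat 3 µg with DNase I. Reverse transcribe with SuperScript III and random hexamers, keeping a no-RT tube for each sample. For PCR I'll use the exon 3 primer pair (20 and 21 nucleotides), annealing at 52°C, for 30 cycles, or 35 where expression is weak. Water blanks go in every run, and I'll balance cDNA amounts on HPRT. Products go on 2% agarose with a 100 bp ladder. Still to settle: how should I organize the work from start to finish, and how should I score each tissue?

Following the RNA from the animal onward, the first place it could mislead you is its source, since stray lymphoid cells can contribute RAG-2. Perfusion removes most blood, and mature lymphocytes express little or none, so this should be minor. Thymus carried over on instruments is much richer, so dissect it last with separate tools.

During extraction, some genomic DNA will follow the RNA. Primers within exon 3 will give the same product from either, and a few surviving copies could show at 35 cycles. Your DNase step should remove nearly all of it, and the no-RT tubes will reveal any remainder, provided they get equal input and cycles.

At PCR, annealing at 52°C could let the primers copy an unrelated cDNA. To fool you, though, both would have to misprime facing each other at nearly the expected spacing. That is unlikely with 20- and 21-mers, and most artefacts would run at another size. Sequencing a representative band from each positive tissue settles it.

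Your plan is sound. Perfuse, dissect and snap-freeze, then extract, check integrity, treat with DNase and inactivate it. Split each sample into RT and no-RT tubes, and balance the cDNA on HPRT at a cycle number below plateau. Run RAG-2 at 30 cycles with thymus and water, then repeat weak or blank samples at 35 with their controls, keeping gel work away from PCR setup. Score a sample positive when it has a band matching thymus in size and clean no-RT and water lanes. Score it as not detected when it is blank at 35 cycles although HPRT and thymus worked. A no-RT band means repeating the DNase treatment, and a water band voids the run. Report each tissue as positives out of three, with the cycles needed. A positive establishes RNA from RAG-2 exon 3, without specifying its start site, strand or translation.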